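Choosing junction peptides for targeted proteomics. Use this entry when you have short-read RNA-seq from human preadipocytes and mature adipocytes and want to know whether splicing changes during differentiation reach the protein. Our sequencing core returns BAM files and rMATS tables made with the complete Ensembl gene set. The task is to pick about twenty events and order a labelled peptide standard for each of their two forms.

Establish that both RNA forms exist before ordering their peptides. Ensembl includes isoforms that these cells never make, and rMATS builds events from them too. The same reads can then yield many more significant calls, some real and some with an absent path.

1. Make a second annotation containing isoforms supported in either preadipocytes or adipocytes. Keep weakly expressed ones, because hard pruning loses real events.
2. Rerun rMATS on the core's BAM files with unchanged settings. Realigning now would mix mapping effects into the comparison.
3. Pair the events by coordinates, allowing the two paths to exchange labels, and mark calls found only with complete Ensembl. These need scrutiny, but some will be good targets.
4. Verify each path of every candidate separately. This step matters most, because a tiny P value shows changing counts without showing that two forms exist. An absent isoform may borrow reads from an expressed relative, although that explanation is untested. Look for a transcript containing the whole path in long reads or independent adipose data.
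5. Where that evidence is lacking, require split reads across every defining junction. A cassette exon has three: upstream inclusion, downstream inclusion and skipping. Count them from the alignments, since a summed inclusion count can conceal an empty junction. Pool the two stages so that a form confined to one stage still passes.
6. For each annotation, divide unsupported significant calls by all significant calls, and repeat at several minimum read counts. Expect a larger fraction with complete Ensembl. These checks have not been validated as a filter, so you need to see how they behave in your own data.
7. Confirm both forms of the finalists by RT-PCR, then order the standards. Otherwise, an undetected peptide could be read as translational control when its RNA was never there.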